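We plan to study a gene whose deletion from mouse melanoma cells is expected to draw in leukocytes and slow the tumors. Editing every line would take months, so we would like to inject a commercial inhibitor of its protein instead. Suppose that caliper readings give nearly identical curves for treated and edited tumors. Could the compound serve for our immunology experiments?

First compare compound and deletion, each against its control, for CD45+ cells per milligram and for growth in normal and Rag2-deficient mice.

Growth equals cell production minus immune killing minus other losses. Calipers record only the net result, so different mechanisms can yield identical curves. Removing T and B cells exposes their contribution.

In Lewis lung carcinoma, acriflavine matches Ago2 deletion on growth, yet moves infiltration the opposite way and needs no adaptive immunity. Labs' results differ, and melanoma needs its own check. Switch only if infiltration direction and immune dependence both agree.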